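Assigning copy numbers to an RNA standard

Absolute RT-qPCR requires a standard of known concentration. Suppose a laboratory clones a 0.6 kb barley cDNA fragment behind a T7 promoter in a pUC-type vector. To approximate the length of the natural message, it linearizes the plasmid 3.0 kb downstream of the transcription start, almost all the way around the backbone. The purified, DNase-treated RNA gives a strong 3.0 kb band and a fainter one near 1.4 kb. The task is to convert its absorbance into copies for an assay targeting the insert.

The usual conversion divides RNA mass by the mass of one full-length molecule. It holds only if all molecules have that length. Here the polymerase must cross the pUC replication origin, which can act as an unannotated terminator and stop roughly half of the transcripts.

To estimate the effect, divide each band's intensity on a denaturing gel by its length. Call the short-band value S and the full-length value F. The stopped fraction is p = S/(S + F), and the mean length is 1.4p + 3.0(1 − p) kb. If p is one half, the mean is 2.2 kb. Both RNAs carry the assay target, so the standard contains 3.0/2.2, or about 1.4, times its assigned copies. Unknown samples would read about a quarter too low.

The best remedy is to remake the standard without transcribing the origin. Longer digestion or amplification of the same region retains the responsible sequence.

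First, measure from the transcription start to the origin's near edge, following the direction of transcription. This is the maximum usable length. If a standard that short is acceptable, place the cut or reverse primer before the edge. If 3.0 kb is required, clone enough additional barley cDNA to cover the shortfall, or amplify an origin-free 3.0 kb region containing the target with a promoter-bearing forward primer. Verify that only one T7 promoter is present. Examine a small, DNase-treated reaction on a denaturing gel, and convert absorbance to copies once it shows a single band. Where redesign is impossible, gel-purify the long RNA, allow for the loss, and measure its concentration afresh.

The precise stop is unknown, and efficiency may depend on origin, orientation, polymerase and conditions. To check the diagnosis, see whether 1.4 kb falls within the origin. An insertion before that point should lengthen the short RNA equally, whereas a more distant cut should not move it.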